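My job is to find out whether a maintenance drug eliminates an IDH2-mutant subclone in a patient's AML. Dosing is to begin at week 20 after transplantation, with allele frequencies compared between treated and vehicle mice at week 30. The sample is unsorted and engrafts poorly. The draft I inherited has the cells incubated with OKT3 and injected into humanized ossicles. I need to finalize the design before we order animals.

Seeding ossicles directly is customary, but it can defeat OKT3, and graft-versus-host disease could take my mice before dosing starts, leaving no subclone to measure. I will therefore inject intravenously, which populates ossicles similarly without irradiation. Each mouse will get 0.4–1.0 million unwashed cells after 15–30 minutes with 1 µg OKT3 per million. I will sequence blasts sorted from the ossicles. Because the evidence is slim and varies by lab, I will first check CD3 expansion and engraftment in a few mice given this sample.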